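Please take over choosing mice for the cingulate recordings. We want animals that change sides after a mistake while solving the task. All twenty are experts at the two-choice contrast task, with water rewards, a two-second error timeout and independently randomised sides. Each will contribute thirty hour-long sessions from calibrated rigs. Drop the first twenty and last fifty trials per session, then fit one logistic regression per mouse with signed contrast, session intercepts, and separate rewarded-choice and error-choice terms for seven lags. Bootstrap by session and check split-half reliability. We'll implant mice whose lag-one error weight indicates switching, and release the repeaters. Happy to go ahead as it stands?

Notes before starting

The sign of one coefficient will decide which mice I release, so I need to know what else could set it. Task structure seems harmless. Sides are independently randomised, so switching after an error earns nothing, and signed contrast accounts for the current stimulus. The two-second timeout could weaken memory of the last choice, but it is part of the behaviour we will record. Session intercepts can push lagged weights slightly negative, though with hundreds of trials per session that should be small.

What bothers me more is the phrase "while solving the task". Even experts can spend stretches largely ignoring the stimulus and answering on one side. Trimming removes warm-up and late satiety, but leaves any such bouts in the middle. During a one-sided bout, about half the trials are errors, and nearly all are followed by the same choice. Engaged experts make few errors, so these bouts could dominate the error weight.

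Suppose a mouse spends a tenth of its trials that way and is ninety percent correct otherwise. Per hundred trials, that gives five disengaged errors and nine engaged ones. If it switches after sixty percent of the engaged errors and none of the others, it switches after only about thirty-nine percent overall. A mouse we want would look like a repeater. Session intercepts cannot follow those bouts, and seven lags will absorb them only partly. Bootstrapping and split halves will not expose the problem either, because a mouse that disengages daily gives a reproducibly misleading weight.

I think this is a substantial risk, although I cannot yet say how many animals it affects. I will keep the data collection as planned, but fit a hidden-state version of the regression and select on the lag-one error weight in the engaged, stimulus-driven state. Before anyone is released, I will check that this fit recovers the right sign in simulated switchers and repeaters with one-sided bouts added. That needs no extra sessions.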